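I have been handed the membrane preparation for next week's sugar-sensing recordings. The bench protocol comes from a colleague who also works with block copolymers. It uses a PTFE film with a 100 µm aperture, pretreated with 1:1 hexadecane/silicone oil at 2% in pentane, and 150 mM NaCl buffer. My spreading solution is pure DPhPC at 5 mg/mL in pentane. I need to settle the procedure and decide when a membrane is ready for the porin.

The silicone oil makes me pause, because the pretreatment has to suit the membrane. The oil stays behind when the pentane evaporates and forms the supporting rim. Blends of DPhPC with polybutadiene-b-poly(ethylene oxide) are reported to leak when that oil includes silicone, and for those I would use hexadecane alone.

My spreading solution, however, contains only DPhPC, which seals with either pretreatment. The concern does not apply, so I will follow the protocol as written.

1. I will mount a clean film in a clean chamber and check that the aperture is undamaged.
2. I will put a drop of the hexadecane/silicone oil solution on the aperture and give the pentane about two minutes to evaporate.
3. I will add buffer to both sides, connect the electrodes, and spread the lipid. Once its solvent has gone, I will lower and raise the buffer past the aperture.
4. I will leave the membrane for five to ten minutes, then compare its capacitance with the normal range for this aperture. An oil plug also insulates, so low current alone would not convince me that I have a bilayer.
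5. I will read steady currents at 0 and 100 mV and calculate G = [I(V) − I(0)]/V. My working limit is about 0.1 nS, which corresponds to a 10 pA difference.
6. When both checks pass, I will add the porin and measure the conductance of each insertion step against that baseline.

If a membrane fails, I will re-form it, and if failures persist I will look at the lipid stock, the aperture edge and the seal around the film. I have no reason to spend a day comparing oils or to replace a pretreatment that suits this lipid. I can prepare the usual solutions and book the rig.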